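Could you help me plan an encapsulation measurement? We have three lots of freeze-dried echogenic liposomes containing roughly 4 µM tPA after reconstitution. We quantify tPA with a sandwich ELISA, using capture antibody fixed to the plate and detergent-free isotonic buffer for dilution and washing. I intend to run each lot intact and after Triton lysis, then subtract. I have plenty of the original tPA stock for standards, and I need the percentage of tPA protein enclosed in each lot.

Run the paired intact and lysed samples as you propose, reading each against standards with the same detergent content. That comparison suits your assay.

Subtraction causes trouble when the detecting reagent reaches enclosed enzyme. Small chromogenic peptides can do so in freeze-dried echogenic liposomes, making enclosed tPA appear external and calling for a PAI-1 protection assay. Your capture antibody is a large protein fixed to plastic, so it can bind only exposed tPA, and your buffers contain no detergent to open the particles. You do not need PAI-1.

1. Reconstitute each lot in the same way, mix gently, and divide it into two equal portions.
2. Bring one to 0.5% Triton X-100 and add the same volume of buffer to the other. Leave both for five minutes at room temperature.
3. Dilute both serially in your usual diluent until they fall within the ELISA's working range.
4. Prepare two standard curves from your stock, one without detergent and one matching the residual Triton in the lysed wells.
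5. Run replicates and blanks, and wash away unbound liposomes before adding detection antibody.
6. Convert the signals to concentrations and multiply by the dilution factors. Neighboring dilutions should agree.
7. Calculate **100 × (lysed − intact)/lysed** for each lot, and report the spread among replicates.

Describe the result as the percentage of tPA antigen shielded from antibody. It does not tell you how much is active, and surface-bound protein with hidden epitopes could contribute to it.

If you later add a direct peptide activity assay, check that readout separately by comparing PAI-1 inhibition before and after lysis, since labs have had mixed results on peptide access. For the present question, your plan can go ahead.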